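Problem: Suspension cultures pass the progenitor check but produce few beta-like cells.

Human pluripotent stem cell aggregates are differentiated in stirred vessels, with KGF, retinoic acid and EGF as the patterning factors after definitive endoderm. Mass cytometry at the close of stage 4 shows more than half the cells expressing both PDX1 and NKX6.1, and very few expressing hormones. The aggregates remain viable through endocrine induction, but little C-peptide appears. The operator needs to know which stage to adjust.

Possible explanation: When BMP is left uninhibited, cells inside the progenitor gate can also express intestinal genes. Neither a full gate nor scarce hormone-positive cells rules this out.

Diagnosis: Add a CDX2 antibody to the stage 4 panel and set its threshold on definitive endoderm. Calculate PDX1+/NKX6.1+/CDX2+ events divided by all PDX1+/NKX6.1+ events. Do not substitute total CDX2, because good cultures can contain CDX2+ cells outside the gate. There is no validated limit, so relate the ratio to final yield for each line.

Remedy: If the ratio is high, run one vessel with 50 ng/mL Noggin from stage 2 through stage 4 beside an unchanged vessel. Require CDX2 to fall while PDX1/NKX6.1 holds. Induce both identically, read NEUROD1 and NKX2.2 around day three, and adopt the change only if C-peptide+/NKX6.1+ yield rises.

Cautions: LDN193189 confined to stage 2 can correct the marker profile without improving endocrine differentiation. Evidence for Noggin is limited, and early exposure can reduce progenitor formation, so test each line. CDX2 is a warning sign and has not been shown to cause the failure.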